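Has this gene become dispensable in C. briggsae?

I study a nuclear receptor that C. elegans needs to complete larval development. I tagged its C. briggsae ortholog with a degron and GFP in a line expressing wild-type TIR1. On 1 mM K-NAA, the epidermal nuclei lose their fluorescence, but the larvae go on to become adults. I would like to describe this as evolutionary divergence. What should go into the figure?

The figure needs IAA alongside K-NAA before it can support that claim. In C. elegans, changing the auxin can make the difference between arrest and adulthood for the same tagged protein. GFP may clear equally well on both, and the stronger compound varies with the target. Your apparent species difference could therefore come from the treatment.

Prepare four kinds of plate: 4 mM IAA, its matched ethanol control, 4 mM K-NAA, and unsupplemented medium. Grow the tagged line and its TIR1-only parent on each. The parent matters especially here, because this advice rests on a few C. elegans proteins and you must establish that C. briggsae tolerates these doses.

Stage 100 or more synchronized worms per condition daily for four days, and examine the adults' gonads. Image several tissues after at least two hours of exposure.

If either compound reproducibly arrests the tagged line while controls stay healthy, the gene is still required. If both deplete the protein and development remains normal, confirm with a null allele, since an invisible remnant might suffice.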